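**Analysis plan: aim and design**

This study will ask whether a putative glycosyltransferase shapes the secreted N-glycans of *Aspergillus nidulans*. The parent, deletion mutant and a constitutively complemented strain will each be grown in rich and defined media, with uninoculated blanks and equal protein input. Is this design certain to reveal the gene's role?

We will first compare parent with mutant within each medium, because medium can conceal a defect, as minimal medium does for Och1 in *A. fumigatus* AfS35. Parental peaks absent from mutant and blank, and restored by complementation, will be scored as enzyme-dependent.

Success with this gene and species is not guaranteed. A match in both media will be reported as inconclusive, and peaks unique to the constitutive strain as evidence of activity under strong expression only. If that strain also shows nothing extra, we will keep the question open and try other media.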